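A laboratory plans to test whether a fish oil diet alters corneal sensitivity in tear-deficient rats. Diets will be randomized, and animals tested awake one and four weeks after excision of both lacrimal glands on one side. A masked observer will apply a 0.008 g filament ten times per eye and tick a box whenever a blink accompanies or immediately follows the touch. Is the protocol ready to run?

A single tick stands for either of two distinguishable events. Whenever unlike things share a total, a change in one is diluted or offset by the rest. Immunologists meet this when switching on a growth gene regrows the thymus in only some old mice, for unknown reasons, and averaging all the animals obscures the benefit.

Here the mixture lies within each trial, which includes both pressure and release, and the distortion can be worse than dilution. On the limited evidence available, operated eyes at one week can blink less than shams under pressure, yet so often on release that they appear hypersensitive. By four weeks, pressure responses exceed sham too. The ticks would suggest steady hypersensitivity, and could miss a diet that prevented the early loss.

The protocol needs separate scores for pressure and release. Film each application and mark when the tip meets and leaves the cornea. Use blinded pilot videos to settle the timings, starting with a one-second hold and half a second afterwards. Classify applications as pressure only, release only, both or neither. Compare diets on the percentage classed as pressure only or both, and give release-only and combined percentages at each visit.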